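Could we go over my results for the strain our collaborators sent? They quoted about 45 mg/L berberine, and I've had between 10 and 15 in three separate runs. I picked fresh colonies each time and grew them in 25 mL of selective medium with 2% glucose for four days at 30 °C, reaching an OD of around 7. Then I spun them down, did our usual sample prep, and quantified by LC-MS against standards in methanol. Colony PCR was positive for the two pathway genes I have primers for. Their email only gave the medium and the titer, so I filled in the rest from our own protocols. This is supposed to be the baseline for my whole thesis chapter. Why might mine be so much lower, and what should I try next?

I'd suspect a difference in sample preparation or measurement first. Three similar runs suggest something systematic, and you had to guess that part of their method. Ask for their full protocol, especially whether they extracted the cells and whether they heated or aged the samples, and for how long.

Berberine can stay with the cells, so measuring only supernatant may miss much of it. Yeast can also accumulate canadine and partly oxidized intermediate, which convert to berberine on heating in air, so their titer may include a conversion step. Most canadine disappears within hours, but berberine can keep rising for about 36, so a short heating step can look complete while giving severalfold less. Check your existing data, if you have full scans, for m/z 340 and 338 alongside berberine at 336. Large precursor peaks would favor that explanation. The other strong candidate is ion suppression, because broth can give much less signal than standards in methanol.

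One culture will test all three. Measure supernatant and pellet separately, extracting the pellet twice by bead beating in methanol with 0.1% formic acid, and express both per liter of culture. Heat other portions at 98 °C for 4, 12, 24, 36 and 48 hours in screw-cap tubes with plenty of headspace, weighing them to correct for evaporation. The gain varies between broths, so compare the berberine plateau with your unheated sample. Finally, spike a prepared sample with enough berberine to double its reading, and run a tenfold dilution of the unspiked sample. Spike recovery below about 80%, or a higher calculated titer after dilution, means you need standards in nonproducer broth or standard addition.

If those don't close the gap, look at the culture. Try 25 mL in a 250 mL baffled flask at 250 rpm, sampling through day six, and ask about feeding, precursors and temperature. Check the promoters now, since glucose would repress any GAL promoters. Partial pathway loss is less likely, though two PCR bands don't exclude it, so request a fresh stock if all else fails.

Swapping a sample with your collaborators would best separate measurement from biology. Once your assay checks out, a reproducible 10 to 15 mg/L is a defensible thesis baseline under your stated conditions.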